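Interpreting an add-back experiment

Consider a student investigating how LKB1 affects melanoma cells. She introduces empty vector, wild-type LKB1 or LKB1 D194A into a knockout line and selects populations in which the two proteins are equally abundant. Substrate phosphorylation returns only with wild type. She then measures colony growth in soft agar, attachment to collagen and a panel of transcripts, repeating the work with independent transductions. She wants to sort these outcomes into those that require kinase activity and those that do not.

An add-back experiment assumes that the catalytic mutant supplies the protein without its activity. The assumption fails with a partly active allele. LKB1 K78I, although often called kinase-dead, reportedly keeps around 10% activity and can restore transcription and anti-PD-1 sensitivity while leaving tumor growth unchecked. Rescue by such an allele may mean only that little activity is needed.

The student's mutant is D194A. It lacks the aspartate that binds magnesium and is inactive, in agreement with her phosphorylation measurements. She can therefore use the ordinary interpretation with the three groups she has.

1. Identify the outcomes that wild type clearly changes relative to empty vector. Where those two groups are alike, there is nothing to rescue. Convert transcript measurements to log expression before comparing them.

2. Calculate a rescue fraction for each remaining outcome as (D194A − empty vector)/(wild type − empty vector). Estimate its uncertainty from the independent transductions, since wells from one population are only technical replicates.

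3. Read a fraction near one as support for kinase independence. The protein has performed that function without catalysis, perhaps by acting as a scaffold.

4. Read a fraction near zero as evidence that kinase activity is required. As with any mutant that fails to rescue, confirm normal localization and binding to partners, here STRAD and MO25, because a damaged protein could lose noncatalytic functions too. Rescue of the knockout by a constitutively active substrate offers further support.

5. Report intermediate fractions as partial rescue, with their confidence intervals. They are consistent with both catalytic and noncatalytic contributions. The fraction describes the phenotype and should never be quoted as a percentage of enzyme activity.

Her final table should list growth, attachment and each transcript separately, giving the fraction and its interpretation. Anything D194A fully restores can reasonably be reported as kinase-independent in these cells.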